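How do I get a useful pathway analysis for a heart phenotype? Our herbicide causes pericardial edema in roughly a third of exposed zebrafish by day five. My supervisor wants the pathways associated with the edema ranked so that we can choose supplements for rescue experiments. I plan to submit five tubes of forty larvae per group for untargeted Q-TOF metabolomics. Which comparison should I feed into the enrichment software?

Compare swollen and normal-looking exposed individuals, which means changing your sampling. Your tubes would consist mostly of unaffected fish, which can resemble controls and dilute the changes you want ranked.

On a sensitive Q-TOF, one five-day larva can provide as many quality-filtered features as ten. Score each animal, extract it alone in 500 µL of 80% isopropanol, and run 8–12 per condition, including both phenotypes. Keep pooling for quality control.

Success varies across labs, so verify coverage with one, two and ten larvae per tube before committing.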